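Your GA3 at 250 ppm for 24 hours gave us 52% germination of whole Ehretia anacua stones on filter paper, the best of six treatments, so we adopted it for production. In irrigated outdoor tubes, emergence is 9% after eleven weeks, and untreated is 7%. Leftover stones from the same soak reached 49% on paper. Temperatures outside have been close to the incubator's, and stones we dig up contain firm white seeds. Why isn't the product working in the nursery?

My best bet is that GA3 alone isn't enough in irrigated tubes. The leftover stones confirm that the soak was good, and firm white seeds suggest that most are still alive.

A dish keeps GA3 beside the seed, whereas irrigation may wash it out of the stone wall before enough gets in. Scarifying first may therefore help outdoors even if it looks useless on paper. That explanation is unproven, so test it in tubes. Next is a wet, poorly aerated mix, since a waterlogged stone lets little oxygen reach the embryo. Add about a third coarse perlite or bark, and water only when the surface starts to dry. Third is sowing depth, which restricts both air and light. Press the stones into the surface under 3 to 5 mm of vermiculite.

To separate these, dig up 100 stones and look first for split stones or stalled shoots, which would implicate depth or crusting. Put the intact ones on paper in the incubator, half with water and half after a fresh soak. Prompt germination with water alone points to aeration or burial, while a response only to fresh GA3 suggests that the first dose was lost or has worn off.

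Alongside that, compare untreated, GA3 alone, scarified alone and scarified plus GA3 in irrigated tubes, adding any combination that lost on paper. Scarify by nicking or with sulfuric acid, calibrating the time on a small batch with gloves and goggles. Acid degrades GA3, so neutralise, wash and dry before soaking. Also try GA3 treated stones sown shallow, in an airier, drier mix, or held barely moist for five to seven days before sowing. Use 50 to 100 per group. Add two dishes, one wrapped in foil, to check for a light requirement. Count for at least two months, and choose by live seedlings per stone sown outdoors.

For production meanwhile, germinate treated stones on damp paper or vermiculite, check every two days, and plant each as soon as a root tip shows, before it is long enough to break. Start a little over two stones per plant needed. Keep the existing tubes too, scraping off excess cover and easing the watering, because they may still come up.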